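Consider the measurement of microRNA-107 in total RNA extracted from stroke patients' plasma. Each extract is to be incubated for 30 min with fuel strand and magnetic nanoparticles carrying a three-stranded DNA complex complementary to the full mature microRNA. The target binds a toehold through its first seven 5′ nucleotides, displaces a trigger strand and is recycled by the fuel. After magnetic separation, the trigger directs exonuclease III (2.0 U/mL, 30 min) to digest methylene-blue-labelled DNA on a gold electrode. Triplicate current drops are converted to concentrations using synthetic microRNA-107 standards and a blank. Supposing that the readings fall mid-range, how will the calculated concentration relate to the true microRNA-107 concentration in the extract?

Your number depends on which molecules release the trigger, because after magnetic separation the exonuclease and electrode cannot tell what released it. Losses during extraction affect the inferred plasma concentration, but not the concentration in the extract that you are asking about. The question is therefore what else in that extract can complete the first reaction.

Unrelated RNAs are unlikely to contribute much. They need both to bind the toehold and to sustain branch migration. Even the miR-15/16 family, which shares the AGCAGCA motif, diverges soon afterwards and should mostly stall and fall off.

The serious competitor is miR-103a-3p. It has the same sequence as miR-107 except at position 22 of 23, near the 3′ end. It therefore binds your seven-base toehold perfectly and migrates through essentially the whole duplex before meeting a mismatch. By then, any remaining base pairs can separate spontaneously, so making the probe complementary to the full microRNA offers little discrimination. The fuel will recycle miR-103a as well, and the trigger it releases is identical. It is also a plentiful plasma microRNA, commonly at least as abundant as miR-107. To keep the error below 10% at equal abundance, you would need tenfold discrimination, which this mismatch position is very unlikely to provide.

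Neither the blank nor pure miR-107 standards contain this competitor, and tight, mid-range triplicates would not reveal it.

Expect the calculated concentration to overestimate miR-107 and to approximate the sum of miR-107 and miR-103a. Equal amounts would give roughly double the true value, and a fourfold excess of miR-103a roughly five times, with the factor varying between patients. Run synthetic miR-103a alone and in mixtures to measure the cross-response, and check extracts by small-RNA sequencing that resolves position 22. Either report the result as miR-103a/107 combined, or redesign recognition so that the differing base lies in the initiating toehold or at a ligation junction.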